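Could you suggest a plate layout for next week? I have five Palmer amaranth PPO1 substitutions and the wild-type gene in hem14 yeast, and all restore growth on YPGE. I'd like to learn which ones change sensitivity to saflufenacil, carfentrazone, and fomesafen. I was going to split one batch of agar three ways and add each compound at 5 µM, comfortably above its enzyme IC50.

Give each herbicide its own conditions, because at 5 µM everything may grow. Plates can demand 200–600 times the IC50, and acidity strengthens saflufenacil while weakening carfentrazone.

Pour YPGE at pH 3 and pH 6, acidifying after autoclaving and cooling. Spot wild type on twofold dose series at both. Likely conditions, which need confirming in your strain, are 500 µM saflufenacil at pH 3 and 100 µM carfentrazone at pH 6. Compare substitutions only where wild type barely grows. Fomesafen may never achieve that, in which case colonies prove nothing about resistance and you should assay the enzymes.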